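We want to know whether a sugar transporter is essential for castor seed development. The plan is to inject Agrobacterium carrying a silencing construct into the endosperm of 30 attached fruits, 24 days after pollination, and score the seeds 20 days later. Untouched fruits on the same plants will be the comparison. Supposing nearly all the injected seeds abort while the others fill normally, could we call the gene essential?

Best answer: Your readout is death, and your treatment includes a physical injury to immature tissue that the comparison group escapes. Wherever young tissue tolerates the delivery badly, the procedure can produce the predicted phenotype unaided.

In castor it does. Injection at 20–30 days aborts nearly all seeds within 20 days, possibly because the endosperm is still dividing. You would expect that result even if the transporter were dispensable, so it can't show that the gene is essential. Adding an empty vector at day 24 would expose the problem, but would leave almost no survival for silencing to reduce.

Inject at about 40 days instead, during the fastest oil synthesis, with an optical density of 0.2 and a second hole to relieve pressure. Give empty-vector fruits identical treatment at the same age, and expect 50–60% of those to abort. Choose group sizes to detect an excess over that background, confirm knockdown in fruits set aside for early sampling, and score the rest at 20 days. A clear excess would support a role in seed filling. A role in earlier development needs an approach that doesn't involve injecting young seeds.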